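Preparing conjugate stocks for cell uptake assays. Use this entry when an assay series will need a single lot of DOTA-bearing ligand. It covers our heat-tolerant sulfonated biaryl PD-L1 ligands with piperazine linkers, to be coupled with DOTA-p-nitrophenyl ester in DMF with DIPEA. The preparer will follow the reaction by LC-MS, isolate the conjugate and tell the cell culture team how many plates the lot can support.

These crude mixtures can contain conjugate with one to three surplus p-nitrophenyl groups, which immediate purification discards.

1. Once the amine is consumed, search for amine + 386.18 + 121.02n, because n = 1–3 identifies these adducts. Without them, purify directly.
2. Otherwise, stir at 70 °C for 3 hours before concentrating or acidifying. This clears them, probably into product. It is workable, although not proven better than purifying immediately.
3. Recheck for product growth, since adduct loss alone does not establish recovery.
4. Purify by HPLC, and allocate plates from the isolated amount.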